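An add-back experiment is meant to show that replacing a missing protein restores what was lost. With stably expressed Mff, fibroblasts can regain mitochondrial fission yet still fail to induce interferon, probably through excess phosphorylation. Anyone trusting fission as proof of a working add-back would wrongly dismiss Mff's antiviral role. One output cannot vouch for another with different needs.

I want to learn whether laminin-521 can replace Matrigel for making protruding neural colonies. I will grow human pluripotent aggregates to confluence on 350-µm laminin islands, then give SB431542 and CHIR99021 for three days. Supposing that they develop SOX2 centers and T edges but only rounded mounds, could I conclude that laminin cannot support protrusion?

That inference uses the markers as others might use fission, to declare the setup fit for a different task. I would overrate my cultures and perhaps reject a usable coating. Even on Matrigel, confluent starts mostly give domes, usually correctly patterned, so mounds would not convict laminin.

I can only suspect that density acts similarly on the new surface. To find out, I will induce both coatings at about 50%, 70% and 90% coverage, with full islands as controls, and score day-three side views independently of staining. Laminin comes under suspicion only if its subconfluent colonies fail to protrude while those on Matrigel succeed.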